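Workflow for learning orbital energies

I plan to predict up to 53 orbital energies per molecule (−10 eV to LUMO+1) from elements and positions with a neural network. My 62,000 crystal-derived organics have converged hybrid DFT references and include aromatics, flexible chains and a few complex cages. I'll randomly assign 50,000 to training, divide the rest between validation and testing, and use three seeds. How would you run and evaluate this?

Your energy window gives different molecules different numbers of levels, so align the targets at LUMO+1, count downward and mask missing entries in the loss. Use a SchNet or PaiNN backbone, and compare direct outputs with a head that diagonalises a predicted symmetric matrix, which handles level crossings more naturally.

The cages may fit poorly, but could they distort everything else? They would need to be numerous or have enormous residuals, and your references are converged. As a rough illustration, 20 molecules with five times the typical error would contribute about 1% of the squared loss across 50,000. Keep them in.

Fix one 50,000/6,000/6,000 split for all three seeds. Train with Adam on masked squared error, using validation loss for learning-rate decay, early stopping and model choice. Then evaluate once on the test set, reporting MAE and RMSE overall, per level and for the HOMO–LUMO gap, with the mean and spread across seeds. Break errors down by size and structural class, and overlay a few broadened predicted and DFT spectra.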